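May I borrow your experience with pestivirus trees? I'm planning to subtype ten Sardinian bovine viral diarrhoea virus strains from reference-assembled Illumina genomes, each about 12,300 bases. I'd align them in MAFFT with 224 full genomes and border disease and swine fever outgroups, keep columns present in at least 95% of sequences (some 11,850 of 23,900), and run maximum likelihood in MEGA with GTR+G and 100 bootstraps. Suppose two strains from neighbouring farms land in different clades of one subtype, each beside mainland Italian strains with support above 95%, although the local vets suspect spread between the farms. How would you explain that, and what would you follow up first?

That looks like two separate introductions, plausibly from the mainland. Losing half the alignment makes me wonder whether trimming shaped the tree, but 11,850 columns is about 96% of a genome. What you discarded must be mostly gaps opened by insertions in a few sequences, outgroups and ragged ends. Removing those wouldn't pull apart two nearly identical viruses from one transmission chain and give each different, strongly supported relatives.

So separate introductions stands, and spread between the farms doesn't explain these two strains. I'd first trace each farm's cattle purchases and movements, especially mainland stock and pregnant dams that might have carried persistently infected calves, then test those animals and their offspring.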